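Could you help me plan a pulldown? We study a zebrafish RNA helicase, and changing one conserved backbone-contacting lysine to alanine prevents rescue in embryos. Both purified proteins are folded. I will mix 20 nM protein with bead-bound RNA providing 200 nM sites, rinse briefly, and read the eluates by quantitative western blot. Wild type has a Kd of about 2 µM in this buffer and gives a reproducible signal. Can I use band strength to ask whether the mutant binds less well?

A pulldown band reflects how much protein was bound at equilibrium and how much survived washing. When a tight binder meets RNA at concentrations far above its Kd, losing one of many contacts may barely change either amount. Results on that vary between labs, so it needs checking for each protein.

Your RNA sites, however, are tenfold below the wild-type Kd, so saturation cannot hide a defect. With RNA in excess over protein, the fraction bound is about R/(R + Kd), where R is the site concentration. That gives 9% for wild type, and about 2% if the mutant binds fivefold more weakly.

Go ahead with the ordinary comparison.

1. Run both proteins in parallel, in three independent repeats, with identically timed rinses.
2. Include beads without RNA, and a dilution series to confirm that the blot responds linearly.
3. Subtract background and divide each eluate by its input.

Read a consistently weaker mutant band as weaker binding. Rinsing also affects recovery, so use a titration if you need a numerical Kd.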